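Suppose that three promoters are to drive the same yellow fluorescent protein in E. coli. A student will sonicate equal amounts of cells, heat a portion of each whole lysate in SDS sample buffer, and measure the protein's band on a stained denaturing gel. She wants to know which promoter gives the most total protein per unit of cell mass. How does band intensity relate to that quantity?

Let a sample contain an amount D of dissolved protein and A of aggregated protein. If lysis leaves a fraction f of the aggregates in the supernatant after a spin, that supernatant holds D + fA, assuming that all the dissolved protein is released.

The term fA matters in solubility screens. Bright proteins can be mostly insoluble, and bench experience is that sonication can make them seem soluble. Labs differ on this, so such screens call for checking split cultures with and without sonication, with B-PER extraction as the provisional default and size exclusion for finalists.

This student loads whole lysate, however, so the lane also receives the remaining (1 − f)A. Assuming that heating in SDS dissolves both forms and staining is linear, the band intensity is

I = k[D + fA + (1 − f)A] = k(D + A),

where k is the staining response. The fraction f cancels, leaving a signal proportional to total expression.

She should therefore sonicate, mix well, load equal cell equivalents, and rank the promoters by background-subtracted band intensity.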